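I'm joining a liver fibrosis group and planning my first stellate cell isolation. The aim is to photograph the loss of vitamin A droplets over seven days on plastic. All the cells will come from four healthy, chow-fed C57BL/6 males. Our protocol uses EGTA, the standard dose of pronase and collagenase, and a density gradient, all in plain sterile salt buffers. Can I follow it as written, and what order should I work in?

Yes, you can follow it as written. The case that calls for different buffers is isolation from mice fed CDAHFD, a choline-deficient, amino acid-defined, high-fat diet. Those preparations consistently contain bacteria when made without antibiotics, a problem known from one facility. They get penicillin, streptomycin and gentamicin after the EGTA step, as do any chow controls being compared with them.

Your experiment uses only healthy chow-fed animals at the normal enzyme dose. Such preparations stay clean with ordinary sterile technique, so work in this order.

1. Sterilize your instruments and perfusion line. Make up the enzymes at the protocol's concentrations, filter-sterilize them and warm the perfusion solutions to 37 °C.
2. Anesthetize the mouse under your approved procedure, disinfect the abdomen and cannulate the vessel your lab normally uses. Keep air bubbles out of the line, since they block flow.
3. Perfuse with EGTA buffer to clear the blood and loosen cell contacts.
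4. Follow with pronase and collagenase for the specified times, watching for the liver to soften.
5. Move the liver to a sterile dish in the hood, tease it apart and finish any further digestion your protocol specifies. Pass the suspension through a sterile strainer.
6. Wash the cells in your plain buffer, set up the gradient and spin with the brake off. The lipid-rich stellate cells collect in a band near the top.
7. Collect and wash that band, count viable cells and check for vitamin A autofluorescence.
8. Plate in your normal culture medium and change it the next day. Look over the cultures whenever you photograph them, as you would with any primary cells.

Keep ultraviolet exposure brief, because vitamin A fluorescence bleaches quickly. Make up the buffers you already have on the sheet and go ahead.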